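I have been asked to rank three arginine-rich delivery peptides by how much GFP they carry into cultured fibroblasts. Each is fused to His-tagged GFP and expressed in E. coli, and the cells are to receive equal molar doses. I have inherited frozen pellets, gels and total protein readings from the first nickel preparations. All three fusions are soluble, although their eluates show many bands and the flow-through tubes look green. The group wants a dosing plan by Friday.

Dosing by total protein would confuse delivery with purity, so I need better preparations first. Green flow-through suggests that these cationic fusions are escaping the resin, possibly because their tags are masked. Being soluble does not guarantee binding.

I will lyse in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors. The essential change comes before centrifugation: I will add sarkosyl to 0.2% and mix gently for 15–18 hours at room temperature. Then I can spin, filter, load, wash with Tris and salt, and elute with a gradient into that buffer containing 500 mM imidazole and 0.2% sarkosyl.

Only a few scaffolds support this approach, so I will keep an untreated portion and compare unbound target by Western blot.

Before anything reaches the fibroblasts, I must dialyze thoroughly, since leftover detergent could affect membranes. I will also check for clipping on a gel and aggregation by dynamic light scattering. Doses will come from total protein multiplied by fractional purity, converted to moles, and I will correct uptake signals for each fusion's brightness per mole.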